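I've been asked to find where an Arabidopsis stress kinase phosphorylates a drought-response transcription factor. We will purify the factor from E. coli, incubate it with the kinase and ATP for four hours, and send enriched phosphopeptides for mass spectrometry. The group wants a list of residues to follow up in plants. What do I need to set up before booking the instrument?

Above all, I need transcription factor plus ATP with no kinase, in at least three separate reactions, beside three with kinase. All get identical digestion, enrichment, measurement and searching, with a blank and the controls injected first.

Simply listing the identified sites could give our kinase too much credit. For α-synuclein from E. coli, about half the sites found with the kinase PKR also appear with ATP alone, and one control misses roughly half of those. Will a plant protein in a shorter reaction show such sites too? My guess is that it could show a few, but labs get different results, so I'll check this batch.

If it does, can signal size pick out the real targets? I think it's the best place to start. I'll spike equal β-casein into every sample before digestion, extract each phosphopeptide's peak area from every run, normalise to the spike, and look for rises exceeding replicate scatter.

With clean controls, I'll assign reproducible sites to the kinase preparation. Otherwise, sites that rise go forward and the rest stay possible targets.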